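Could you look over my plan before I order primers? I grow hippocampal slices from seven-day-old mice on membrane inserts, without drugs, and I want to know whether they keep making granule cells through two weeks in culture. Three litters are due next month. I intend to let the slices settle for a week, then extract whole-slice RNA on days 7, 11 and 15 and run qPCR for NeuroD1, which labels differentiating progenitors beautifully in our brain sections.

Change both the target and the baseline. In cultured slices, bulk NeuroD1 mRNA can hold steady for two weeks while granule cell production drops about 90%, so you could wrongly conclude that neurogenesis continues unchanged. Order DCX primers, plus Hes5 if RNA allows.

Much of the decline happens within three days, so take freshly cut slices as day 0. Harvest again on days 1, 3, 7 and 15, pooling four to six slices per sample.

Subtract reference Ct from target Ct to get ΔCt. Percentage of baseline is 100 × 2^−(ΔCt − mean day 0 ΔCt). Expect both transcripts to roughly halve by day 3 and later reach 20–30%. That understates the loss of new neurons, so report it only as expression.

These expectations rest on limited evidence, so check them in sister slices. Give BrdU for 48 hours from day 0 or day 7, culture for another 14 days, and count BrdU/Prox1 double-positive cells per dentate area. Drop any transcript that stays level while those counts fall.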